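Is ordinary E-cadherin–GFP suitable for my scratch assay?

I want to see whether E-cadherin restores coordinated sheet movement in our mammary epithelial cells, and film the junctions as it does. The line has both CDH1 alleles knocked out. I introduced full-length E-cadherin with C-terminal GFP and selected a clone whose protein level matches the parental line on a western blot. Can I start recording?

Best answer: Yes, go ahead with that clone. Stripping out the tail and EC2–EC4 is useful when you pile a reporter onto a cell's existing cadherin, because a non-adhesive version retaining its tail may interfere and stop movement. In your knockout, the fusion supplies the missing protein at its usual level. Rescue requires both adhesion and catenin binding, and a passive reporter would have no native E-cadherin to follow.

Record parental, knockout and rescued monolayers under identical conditions, then compare closure speed and coordination between neighbors while following junctional GFP.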